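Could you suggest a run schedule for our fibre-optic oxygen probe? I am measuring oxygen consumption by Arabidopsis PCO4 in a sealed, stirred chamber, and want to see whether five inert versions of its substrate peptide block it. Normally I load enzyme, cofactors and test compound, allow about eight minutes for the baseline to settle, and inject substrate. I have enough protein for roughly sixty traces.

A quick run on that schedule could label a real inhibitor as an activator. Your settling period is a preincubation, and PCO4 left with an unreactive mimic can subsequently work several times faster. An equally long wait with vehicle does not reproduce that effect.

Let the baseline settle with enzyme and cofactors alone, then deliver test peptide and substrate in one premixed injection. Make this your primary measurement. Keep your usual schedule as a second condition with identical timing and final concentrations. Replicate both, including vehicle and an unrelated peptide in each, and record enzyme-free blanks for background oxygen consumption.

Fit the early linear slope, subtract the blank, and divide by the corrected vehicle slope for that schedule. Pursue peptides whose co-injection ratio lies below one by more than the controls vary, and titrate them by co-injection too. A ratio that rises with the wait suggests priming, and one that drops suggests slow inhibition. Before describing any increase as activation, check absolute rates against freshly diluted enzyme, since the peptide might simply preserve activity during stirring.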